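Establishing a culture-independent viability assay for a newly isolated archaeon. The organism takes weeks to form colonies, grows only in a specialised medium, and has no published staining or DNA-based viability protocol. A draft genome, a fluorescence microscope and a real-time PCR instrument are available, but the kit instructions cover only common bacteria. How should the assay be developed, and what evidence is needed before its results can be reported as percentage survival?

Develop a propidium monoazide (PMA) qPCR assay and calibrate it against growth. PMA reports membrane integrity, so one slow culture comparison is unavoidable.

1. Design a specific 200 to 400 bp amplicon in a single-copy gene. Confirm 90 to 110% efficiency and consistent extraction.
2. Prepare actively growing and killed cells, confirming death by culture and checking microscopically for lysis.
3. Test PMA on free DNA in the medium, since high salt, extreme pH or colour can interfere. Any replacement buffer must keep the cells alive.
4. Try 10, 25, 50 and 100 µM, with ten minutes in darkness and 15 under blue light. Aim for under one cycle of shift in live cells and at least seven in killed cells.
5. Measure mixtures containing 100, 50, 10, 1 and 0% live cells from three independent cultures to establish linearity, precision and background.
6. Compare with colony counts or most probable number across a time course of the actual stress, since some treatments, notably UV, kill without breaching membranes.

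Calculate survival as PMA-treated copies after stress divided by those before, per equal volume, checking that genome copies per cell stay stable. Call it percentage survival only where it agrees with regrowth, and otherwise report membrane-protected genome copies.

If killed cells shift too little, lengthen the amplicon to about 600 bp. For an extreme halophile, also try dyeing in 2 M NaCl, 25 mM KCl and 15% sucrose, with 5 mM EDTA to loosen the S-layer. This suits Halobacterium but may harm your isolate, so recheck live controls. If PMA still fails, try SYTO 9 and propidium iodide microscopy with the same controls.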